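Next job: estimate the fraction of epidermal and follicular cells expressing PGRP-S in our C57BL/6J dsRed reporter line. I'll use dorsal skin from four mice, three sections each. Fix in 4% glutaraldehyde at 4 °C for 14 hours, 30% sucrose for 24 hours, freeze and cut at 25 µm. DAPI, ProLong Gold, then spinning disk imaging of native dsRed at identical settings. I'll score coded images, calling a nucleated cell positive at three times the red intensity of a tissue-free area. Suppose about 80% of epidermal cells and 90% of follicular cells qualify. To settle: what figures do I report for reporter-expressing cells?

Consider what a keratinocyte with no dsRed goes through in your protocol. Within minutes of the fixative reaching it, glutaraldehyde starts cross-linking its proteins. Over the next 14 hours, those reactions build up conjugated products that fluoresce broadly, including in the red channel. Sucrose does not wash them out, and nothing afterwards quenches them. The cell arrives at the microscope glowing, with a DAPI-positive nucleus, while any real dsRed in its neighbours may have been dimmed by fixation.

You then compare it with a tissue-free area, which contains little beyond mountant and camera background. It needs only three times that low value to qualify, and protein-rich cells fixed this heavily are likely to exceed it easily. Coded images and identical settings will reproduce the error faithfully. Hair shafts and sebum add their own fluorescence, but that is localised and partly excluded by scoring nucleated cells. The fixative affects every cell and could account for the whole 80% and 90%.

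I would not report either figure as reporter expression. They most likely reflect fixation-induced autofluorescence, and the true fractions cannot be recovered from this threshold. Repeat with fresh 2–4% paraformaldehyde for roughly two to four hours at 4 °C, alongside identically processed reporter-negative C57BL/6J skin. Set separate epidermal and follicular thresholds from those negative cells, for example at their 99th percentile, and confirm the pattern with anti-RFP staining in the far red. If you have already fixed the tissue, a glutaraldehyde-fixed negative mouse will show whether any signal is salvageable.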